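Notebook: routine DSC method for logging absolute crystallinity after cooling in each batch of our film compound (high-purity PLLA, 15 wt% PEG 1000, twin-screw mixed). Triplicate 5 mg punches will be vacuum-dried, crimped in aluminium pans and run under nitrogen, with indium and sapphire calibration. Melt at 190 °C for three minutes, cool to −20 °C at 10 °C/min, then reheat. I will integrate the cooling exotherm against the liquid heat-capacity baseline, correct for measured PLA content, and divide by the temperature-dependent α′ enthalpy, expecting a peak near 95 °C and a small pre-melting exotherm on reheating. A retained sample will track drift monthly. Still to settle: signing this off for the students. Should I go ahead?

Consider what a PLLA chain experiences in the pan. Three minutes at 190 °C should erase most crystal memory, while drying and nitrogen limit degradation. As we cool, the chain folds into a crystal, surrounded by a melt containing PEG that makes it considerably more mobile than it would be in neat PLLA.

Some possible problems look manageable. PEG could crystallize too, but it would do so near or below room temperature, well apart from our exotherm. Its mass is covered by the PLA correction. Cold crystallization and reorganization would complicate a melting integral, but we avoid both by integrating the cooling peak.

The denominator is more troubling. In neat PLLA, crystallization below roughly 100 °C gives mainly disordered α′, so that choice looks natural for a peak at 95 °C. Our plasticized chains, however, can pack into ordered α at lower temperatures. With 15% PEG, we could be making mostly α, or a mixture that changes across the exotherm. The α form releases more heat per gram, so dividing by the α′ enthalpy could overstate crystallinity by roughly a quarter to a third in the worst case.

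Would the small pre-melting exotherm reassure us? It is consistent with some α′ converting to α, but it cannot show that α′ dominates, and ordinary recrystallization can look similar. Calibration and the retained sample would not reveal the error either, since a wrong denominator gives perfectly repeatable numbers.

I would make one change before signing off: run wide-angle X-ray scattering on compound cooled with this exact programme, without reheating, and choose the α, α′ or weighted enthalpy accordingly. The students can record joules per gram of PLA meanwhile and convert later. I am fairly confident that assuming pure α′ risks a meaningful bias, though its size depends on the mixture actually formed.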